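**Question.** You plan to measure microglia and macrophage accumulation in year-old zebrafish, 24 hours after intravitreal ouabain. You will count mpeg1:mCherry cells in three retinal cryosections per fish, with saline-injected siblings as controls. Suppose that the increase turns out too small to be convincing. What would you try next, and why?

**Model answer.** The treatment could change both the number of cells and their visibility. Wherever it weakens an identifying signal, affected cells go uncounted. For example, receptor-binding probes can miss impaired T cells in tumours, probably because binding is too feeble to last.

Here any such loss falls on the lesioned group, flattening the increase and inviting a needlessly higher ouabain dose.

Indeed, mpeg1:mCherry misses many apparent macrophages in acutely lesioned retina, though it labels essentially all control leukocytes. I would stain spare sections for L-plastin and recount per 100 µm, ignoring reporter status and excluding engulfed pyknotic nuclei. Before calling these cells microglia and macrophages, I would require scarce Mpx-positive neutrophils, and irregular, vacuolated cells on H&E.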